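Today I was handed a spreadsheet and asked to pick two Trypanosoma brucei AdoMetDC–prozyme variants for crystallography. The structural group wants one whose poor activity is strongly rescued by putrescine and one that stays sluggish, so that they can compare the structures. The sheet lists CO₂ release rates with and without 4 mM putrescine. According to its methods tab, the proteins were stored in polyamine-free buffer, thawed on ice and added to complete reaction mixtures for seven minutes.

Each entry comes from the CO₂ accumulated during a protein's first seven minutes in the mixture. For the treated samples, those were also its first minutes with putrescine. This enzyme apparently takes much longer to respond fully, even to millimolar amounts, so the sheet may confuse the speed of rescue with its extent. My supposed nonresponder could simply be slow, and we could spend months explaining a difference that disappears in a crystallisation drop.

I want new rates before I choose. I will keep each variant capped at 37°C for about two hours without substrate, in one tube with 4 mM putrescine and another with buffer. Then I will add warm labelled substrate without changing the putrescine concentration, trap CO₂ over a linear interval, and rank the blank-corrected ratios.

The warming is reported to spare basal activity, but that is slender evidence for these particular variants. For my two candidates, I will sample waits from zero to three hours, confirming that the stimulated rate has levelled off and the basal rate has not slipped.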